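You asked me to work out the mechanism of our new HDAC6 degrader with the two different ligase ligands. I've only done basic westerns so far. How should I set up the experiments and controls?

Start by establishing which ligase drives degradation. I'm assuming the ligands recruit VHL and cereblon. Run 1 nM to 10 µM for six hours, then a time course, and choose the lowest dose and earliest time giving strong HDAC6 loss.

Pretreat for an hour with excess VHL ligand, pomalidomide or both, starting at 10 µM and increasing if needed. Rescue only with both suggests either ligase suffices. Confirm with the unchanged degrader in wild-type cells and each ligase knockout. Inactive-arm analogs alone can mislead, because one such as the VHL-inactive epimer may accumulate better in cells and mask the loss of that arm.

Separately, 1 µM MLN4924 or 10 µM MG132 should block degradation, showing cullin and proteasome dependence, while excess HDAC6 inhibitor tests target engagement.

Include vehicle, each blocker alone and a viability check, across three independent experiments. Blot both ligases too, since one can degrade the other. Acetylated tubulin also rises with simple inhibition, so quantify HDAC6 itself.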